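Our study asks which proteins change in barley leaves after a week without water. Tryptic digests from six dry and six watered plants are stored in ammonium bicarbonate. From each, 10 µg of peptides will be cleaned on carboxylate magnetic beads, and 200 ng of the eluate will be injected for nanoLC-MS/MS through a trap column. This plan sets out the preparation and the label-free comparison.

The amount entering clean-up is 10 µg, and the nanogram figure describes only the injection. When just 10–250 ng goes onto the beads, surface losses can remove a noticeable share, and adding 0.01–0.1% mixed-length polyethylene glycol beforehand is worthwhile. At our input, that share is small and no extra identifications are expected from a carrier. We will therefore use ordinary, additive-free SP2 bead clean-up.

Each 15 µL digest will receive 6 µL washed beads at 50 µg/µL, followed by 399 µL acetonitrile. After mixing, 5 minutes of binding and 2 minutes on the magnet, we will remove the liquid and give two 500 µL acetonitrile washes. Two elutions in 54 µL of 2% acetonitrile will be combined, clarified at 20,000 × g for 10 minutes, concentrated and acidified.

Injection order will be randomized. Once peak widths and retention times have been checked, we will compare normalized log2 protein intensities between treatments, treating each plant as a replicate and controlling the false discovery rate.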